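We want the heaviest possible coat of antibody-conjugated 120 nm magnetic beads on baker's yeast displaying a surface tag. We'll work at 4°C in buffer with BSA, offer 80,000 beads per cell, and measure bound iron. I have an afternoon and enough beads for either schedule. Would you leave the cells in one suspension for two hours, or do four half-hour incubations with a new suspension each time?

Your first schedule assumes that whatever is left in the tube is as good as what went in. But binding is selective. From any mixed population it removes the best binders first, and it can nearly stop while most of the population remains.

Beads probably vary in the number and orientation of their antibodies. If so, your yeast could spend much of the two hours among poor binders, and you would mistake a partial coat for a complete one.

On human T cells and monocytes, a single exposure to such beads can reach only about half of the maximum, with some 95% still unattached. I can't promise the same for yeast, but I would choose the four incubations and check. Pellet the cells and discard the supernatant between rounds, measure a washed sample after each, and carry untagged yeast through as background. Also run one two-hour tube with the whole fourfold dose, to see whether replacement itself matters. If the second round adds nothing specific, one is enough. If loading climbs, keep supplying fresh beads until it stops.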